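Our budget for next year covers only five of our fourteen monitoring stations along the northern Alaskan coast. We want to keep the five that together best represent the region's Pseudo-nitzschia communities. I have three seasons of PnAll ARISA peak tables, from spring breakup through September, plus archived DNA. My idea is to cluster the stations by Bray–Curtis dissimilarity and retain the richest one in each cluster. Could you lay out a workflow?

Your choice depends on which peaks enter the matrix. PnAll also amplifies Fragilariopsis oceanica, a common diatom in these waters. Left in, it can make cold, salty stations look both distinctive and richer, so you could spend a station on the wrong genus.

1. Sequence common products from your archive, measure your sizing offset, and correct all three seasons at 1 bp resolution.

2. Assign identities before anything else is calculated. Accept P. pungens at 142 bp, P. obtusa at 147, P. seriata at 150 and 151, P. delicatissima at 168, P. arctica at 178 and P. granii at 180. The last two run a base longer than their sequences predict, and P. australis shares 150. Mark 190 as F. oceanica. Leave the rest unassigned, as they may come from other polar genera.

3. Score richness from accepted species, counting P. seriata once. Keep a second, upper figure that includes unassigned peaks.

4. Within each sample, divide each accepted species' signal by the sum across accepted species. Samples with none have zero richness and undefined proportions, so leave them out of the dissimilarities.

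5. Tabulate F. oceanica and unassigned peaks outside the matrix, each as a share of total signal.

6. Average proportions by station over comparable dates, calculate Bray–Curtis dissimilarities, and form five clusters. Choose the station with the highest confirmed richness in each, checking whether the five together cover all confirmed species.

7. Repeat the selection with unassigned peaks in the matrix and denominator, still excluding 190 bp. If different stations win, sequence the responsible peaks before closing any site. Keep confirming common peaks periodically once monitoring resumes.

This matrix describes amplified ITS1 copies, and its denominator has not been validated against cell counts. If cell abundance also matters to your program, check the shortlist by microscopy.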